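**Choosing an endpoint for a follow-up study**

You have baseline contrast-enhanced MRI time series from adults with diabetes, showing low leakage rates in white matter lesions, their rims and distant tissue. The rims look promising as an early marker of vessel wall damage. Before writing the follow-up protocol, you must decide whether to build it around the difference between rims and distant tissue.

**Risk:** The Patlak slope (PS) reflects vessel surface as well as permeability. Your endpoint could end up tracking vascular anatomy.

**Procedure:**

1. Mask out cerebrospinal fluid, then obtain PS and the intercept, plasma volume (vp), from regional mean curves.
2. Verify the direction of rim PS, rim vp and lesion vp locally, since each varies between laboratories. Graph PS against vp to confirm overlap and similar linear relationships.
3. Most importantly, run `mmrm(PS ~ region + vp + us(region | id), data = d)` with and without the vp term.
4. Put both rim contrasts, their confidence intervals, regional vp and its effect in the protocol.

**Decision:** A rim excess that withstands adjustment is a plausible, unproven marker of wall damage. If it fades, label the unadjusted endpoint as leakage per tissue volume, but do not dismiss damage. Diseased tissue can have fewer vessels of larger calibre, with more plasma for their surface, so the covariate may absorb a true change. For a permeability endpoint, add an independent surface measurement and divide PS by it.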